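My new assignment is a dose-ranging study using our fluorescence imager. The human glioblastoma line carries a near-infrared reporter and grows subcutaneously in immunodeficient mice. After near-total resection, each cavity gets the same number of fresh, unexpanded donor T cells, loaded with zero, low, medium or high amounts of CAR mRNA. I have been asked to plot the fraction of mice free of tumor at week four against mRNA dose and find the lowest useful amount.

I must build the dose curve from tumor burden during days 2–8. I will take a postoperative baseline, rescan every 48 hours, and compare each dose's change in log fluorescence with that of same-donor cells carrying no mRNA.

My zero dose still contains a full complement of T cells. Unexpanded and placed on a tiny remnant, they may eventually cure 80–100% of mice. The week-four curve could thus be flat even if dose matters greatly, and switching from luciferase to fluorescence does nothing to prevent that. I will keep cures as a secondary result.

Growing the cells for about five days is worth considering, since it tends to reduce both nonspecific cures and graft-versus-host disease. I also need a residual-signal cutoff, plus saline and irrelevant-CAR groups.

Support for these figures is slim, and the timing applies to expanded cells dosed twice. For each donor, I will check CAR persistence, the start of control regression and whether fluorescence resolves the remnant. Then I can fix the window and use 16(σ/Δ)² + 1 mice per group, with σ the standard deviation of the log change and Δ my target difference.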